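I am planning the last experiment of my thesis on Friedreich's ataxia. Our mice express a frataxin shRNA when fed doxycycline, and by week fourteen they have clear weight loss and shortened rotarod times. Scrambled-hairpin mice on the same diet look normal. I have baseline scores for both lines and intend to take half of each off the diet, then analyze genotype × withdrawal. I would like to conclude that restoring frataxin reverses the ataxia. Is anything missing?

You need a group that regains frataxin while still eating doxycycline. The antibiotic inhibits mitochondrial ribosomes, which may matter much more to a frataxin-deficient mouse than to a scrambled control. Stopping it could therefore help only the knockdown line even if frataxin barely rose. Your interaction would be significant under either explanation.

Here is how I would proceed.

First, recode frataxin cDNA to escape your hairpin without changing the protein. Choose an AAV that reaches the affected cells, including sensory and cerebellar neurons.

Second, pilot a range of doses, aiming for near-normal expression. Take particular care over the heart. An intravenous dose that normalizes brain frataxin can push cardiac levels to many times normal and be lethal, while a lower dose may do little. If no dose suits both tissues, reconsider the capsid or route.

Third, stratify symptomatic mice by rotarod time and randomize them to frataxin vector or empty vector. Leave the diet exactly as it is. Your thesis claim rests on this comparison.

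Fourth, retain withdrawal as a secondary arm. Include medicated scrambled controls, transgenic mice that were never induced, and healthy mice given vector to detect toxicity.

Fifth, weigh and test the animals for roughly twelve weeks. Assay frataxin in nervous tissue, heart and muscle before treatment, during early recovery and at termination, because its return after withdrawal can be slow and uneven. Add neuron counts and a downstream readout such as a synaptic marker.

If the vector group outperforms the empty-vector group, you have support for your conclusion. If only withdrawal helps, especially before frataxin rises, suspect a drug contribution. Bear in mind that small protein gains might suffice, and that poor delivery, excess expression or earlier neuron loss can defeat a vector.

This drug sensitivity rests on sparse evidence, and labs disagree. Test it by feeding doxycycline to mice whose frataxin deficiency has a different cause.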